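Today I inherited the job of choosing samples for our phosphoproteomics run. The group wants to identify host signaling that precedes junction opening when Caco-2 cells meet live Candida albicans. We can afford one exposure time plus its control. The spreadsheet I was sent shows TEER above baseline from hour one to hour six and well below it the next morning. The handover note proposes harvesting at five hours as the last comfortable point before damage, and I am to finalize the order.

The five-hour choice assumes that high resistance means closed junctions, and I can't assume that with yeast in the well. They raise TEER nonspecifically for around six hours, perhaps by building up on the cells, while junction proteins may already be disappearing. I could spend the budget on a "before" sample taken during the damage. The overnight fall still counts, but it doesn't date the onset.

I need a pilot first. I'll give 1 mg/mL Lucifer Yellow apically with the yeast and follow basal fluorescence, F, from time zero, hourly, for at least seven hours. Leakage will show as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)) climbing reliably past 100.

Because dye collects slowly, junctions may open before that signal appears. I'll therefore also blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours, stain ZO-1 borders, and check cell death. I'll schedule the harvest ahead of the earliest protein or flux change, whatever the resistance says, and hold the order until then.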